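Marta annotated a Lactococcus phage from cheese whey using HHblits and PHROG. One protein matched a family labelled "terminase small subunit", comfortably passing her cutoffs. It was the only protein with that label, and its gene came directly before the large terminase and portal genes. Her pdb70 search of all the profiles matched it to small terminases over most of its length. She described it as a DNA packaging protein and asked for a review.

Marta's description should stand. A strong family match misleads when the family itself carries the wrong name, because the score measures only similarity. The warning signs are a normally single role appearing twice, neighbors that belong to another pathway, and structural matches to a different kind of protein. All three occur with phrog_800 in Kuttervirus. The September 2021 release calls it a small terminase, but it lies far from the usual terminase pair, among nucleotide metabolism genes, and resembles deoxynucleoside kinases. That combination justifies overriding a label however good the score.

Here the genome has one small terminase candidate, and it sits directly beside the large subunit, with the portal gene following. This is the expected arrangement for packaging genes. The structural search she has already run supports the same function, with adequate coverage. Nothing points to an alternative, and no further investigation is needed for this entry.

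She can keep "terminase small subunit", cite the family and database release as usual, and submit it as a function predicted from homology.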